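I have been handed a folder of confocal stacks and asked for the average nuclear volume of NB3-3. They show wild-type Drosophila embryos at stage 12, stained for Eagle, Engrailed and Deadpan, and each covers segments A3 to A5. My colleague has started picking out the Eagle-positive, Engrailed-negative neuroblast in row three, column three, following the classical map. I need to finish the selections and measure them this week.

Can I trust position to give me the right cell? It fails in T1 to T3, where there are five Eagle-positive neuroblasts per hemisegment. The extra one, provisionally NB3-4, sits in row three, column three, and the real NB3-3 lies just lateral to it. Both lack Engrailed, so there I would need an Msh stain and would take the Msh-negative neighbour.

These stacks cover A3 to A5, though, and the wild-type abdomen lacks that extra cell. Losing both Ubx and abd-A would bring it into these segments, but my embryos have normal Hox genes. The classical map applies, and I have no reason to restain.

I'll carry on as my colleague began. Deadpan will separate neuroblasts from progeny, and Engrailed will let me put aside NB6-4 and NB7-3. That leaves two Eagle-positive neuroblasts, with NB3-3 at its mapped position and NB2-4 anterolateral to it. I'll outline each NB3-3 nucleus through the stack, multiply the summed areas by the slice spacing, and average the volumes within each embryo.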